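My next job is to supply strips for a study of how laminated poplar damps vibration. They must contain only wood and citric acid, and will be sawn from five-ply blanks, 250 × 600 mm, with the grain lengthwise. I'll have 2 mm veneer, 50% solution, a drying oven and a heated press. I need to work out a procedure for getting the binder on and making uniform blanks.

My instinct is to wet both sides of each joint for uniformity. But that instinct comes from adhesives that bring their own film, and this binder recruits the polymers already in the surfaces. With that kind of bonding, treating the second surface alters both the contact and the total dose, and the joint can end up worse. The mechanism hasn't been worked out.

In citric-acid-bonded poplar, the penalty for two equal coats is severe delamination. Obvious splits would cost me blanks. Hidden ones could cost more, because loose plies rub and dissipate energy, so the damping would probably read high and we'd credit the material for a manufacturing defect.

So each joint gets a single coated face, with plain wood opposite. At 134 g/m², my 0.15 m² sheets need about 20 g of solution apiece. I'll spray that on the tops of four, shielding the undersides, and keep the fifth away from the spray. After marking and six hours at 60 °C, the four go into the stack facing up, under the untreated one. I'll press at 180 °C through 1.5 MPa (5 minutes), 3.0 (10), 1.5 (2.5) and 0.5 (2.5). Each blank must show closed edges, and its offcuts must pass 1 N/mm² in dry shear, before I hand over any strips.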